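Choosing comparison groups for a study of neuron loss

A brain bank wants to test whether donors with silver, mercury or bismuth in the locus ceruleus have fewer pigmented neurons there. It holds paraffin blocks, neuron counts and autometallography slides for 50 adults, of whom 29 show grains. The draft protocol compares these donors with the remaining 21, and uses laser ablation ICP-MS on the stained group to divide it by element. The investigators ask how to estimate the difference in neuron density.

The comparison can be no better than its reference group, and these 21 donors have not been shown to lack metal. Autometallography responds to minute quantities, but only of reactive inorganic deposits. Ablation needs more metal but accepts every form. In this nucleus, allow for half or more of unstained donors to have a positive map, most often for silver. Leaving them among the controls could blur a real difference.

First, and above all, obtain both measurements for all 50 donors. Use consecutive sections and the same side of the brainstem, because left and right can differ.

Second, validate the histology. Each run needs a known positive, and a section with counterstain alone helps distinguish neuromelanin from grains. Record the percentage of neurons bearing ten or more grains.

Third, image silver-107, mercury-201, bismuth-209 and phosphorus in 7 µm sections with a 50 µm spot, locating the nucleus from the stained neighbour. Judge the images independently of the histology, against blanks and nearby tissue. Discount edge signal, and test uncertain silver using silver-109 and processing blanks.

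Fourth, report the numbers positive by both methods, by staining only, by ablation only and by neither. State the ablation-only count over 21, with a binomial interval. Donors positive only by staining remain metal-positive, as their deposits probably lie beneath the instrument's limit.

Fifth, before labelling anyone's grains as silver, repeat the stain on an adjacent section pretreated with potassium cyanide, observing cyanide safety procedures. Silver grains should disappear, whereas those due to mercury or bismuth should remain. A silver map cannot decide this, because the mapped silver may be unrelated to the grains.

Finally, estimate the difference in mean neuron density, with its confidence interval, using the double negatives as the "metal undetected" group. Plan statistical power for ten or fewer such donors.

This allowance rests on limited evidence, largely from people with multiple sclerosis, and the chemical explanation is inferred. Replace it with the bank's own fraction once the maps are scored.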